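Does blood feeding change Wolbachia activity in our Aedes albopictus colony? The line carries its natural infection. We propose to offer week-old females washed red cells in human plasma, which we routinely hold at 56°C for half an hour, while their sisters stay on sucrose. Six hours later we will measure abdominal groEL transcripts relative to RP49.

The half hour at 56°C determines what this comparison can show. Let S, H and U be mean log2 groEL expression, normalized to RP49, after sugar, a heated meal and an unheated meal. You want U − S, but the proposed design measures

H − S = (U − S) + (H − U).

The last term is the effect of heating. In this species at six hours it is negative: unheated human plasma raises Wolbachia transcripts above the sugar level, and heated plasma does not. The terms can therefore cancel, making a real response look like none. Extra replicates of H and S cannot separate them, so you must measure U.

For H − U to reflect heating alone, everything else must match. Split one plasma batch, heat half for 30 minutes at 56°C, and mix 500 μL of each portion with 500 μL of the same washed cells. Feed all three diets to one cohort and collect about four pools of five abdomens each. Estimate H − U with its confidence interval, report both meals, and answer the colony question from U − S.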